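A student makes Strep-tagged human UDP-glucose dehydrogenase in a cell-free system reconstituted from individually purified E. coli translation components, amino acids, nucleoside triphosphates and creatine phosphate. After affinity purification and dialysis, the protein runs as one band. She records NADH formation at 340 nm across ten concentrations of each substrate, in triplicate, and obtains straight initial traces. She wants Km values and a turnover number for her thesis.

**Question 1. How do these data arise, and when can the protein's history distort them?**

The enzyme reduces two NAD+ molecules for each UDP-glucose it oxidizes, and the resulting NADH absorbs at 340 nm. The slope reflects how much enzyme is active at each substrate concentration. When the human protein is expressed in E. coli cells, it captures the metabolite UDP-4-keto-xylose and keeps it through ordinary purification. That inhibitor creates a lag and inflates apparent Km values. Such preparations need an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, followed by a check that the nucleotide is gone.

**Question 2. Does her preparation need that treatment?**

No, it does not. Her protein was made from purified translation components and defined small molecules. That mixture supplies neither the host's pool of sugar nucleotides nor the pathway that makes the inhibitor, so there was none to capture. The straight initial traces agree with this. Her affinity purification and dialysis are sufficient, and she can use the measurements she already has.

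**Question 3. How should she obtain the constants?**

She should follow the usual steady-state analysis.

1. Fit each trace's initial slope, staying below 10% substrate consumption, and subtract the enzyme-free blank.
2. Divide by the path length and by 6,220 M⁻¹ cm⁻¹ to obtain the rate of NADH formation. Halve this to obtain UDP-glucose turnover.
3. Confirm that the fixed substrate was near saturation in each series.
4. Fit v = Vmax[S]/(Km + [S]) to the UDP-glucose series by nonlinear regression, and inspect the residuals.
5. Fit v = Vmax[S]^h/(K^h + [S]^h) to the NAD+ series. A Hill coefficient slightly below one is normal for this enzyme.
6. Divide Vmax by the molar subunit concentration to obtain kcat.

She should report the constants with confidence intervals, along with the pH, temperature and fixed substrate concentrations.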